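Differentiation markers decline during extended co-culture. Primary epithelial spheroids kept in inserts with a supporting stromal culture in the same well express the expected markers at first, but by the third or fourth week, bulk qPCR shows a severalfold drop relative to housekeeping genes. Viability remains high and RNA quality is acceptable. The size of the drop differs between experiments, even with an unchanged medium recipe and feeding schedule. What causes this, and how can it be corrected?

The likeliest cause is that the stromal culture changes over time. As it becomes overconfluent or senescent, it consumes more medium and secretes different signals, often including more TGF-beta, so an unchanged recipe no longer gives unchanged conditions. Move the inserts onto fresh, early-passage stroma weekly, using a fixed seeding density. If glucose or pH falls substantially between feeds, feed more often.

Next, the drop may reflect dilution by stromal RNA, which contributes housekeeping transcripts but no epithelial markers. Fibroblasts carried over from the primary isolation can expand considerably in a month, and supporting cells that reach the membrane can cross pores of 3 µm or larger. By about three weeks, fibroblasts may get into even a 0.4 µm insert, possibly by crawling from the floor it stands on. This doesn't happen in every setup, so check yours. Use 0.4 µm inserts, preferably hanging, enrich the starting cells for EpCAM, and release and wash the spheroids before lysis instead of lysing the whole insert.

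The spheroids themselves may also be losing differentiation as they enlarge and any surrounding matrix degrades. Standardize their starting size, re-embed every 7 to 14 days if they are in gel, and reduce expansion mitogens once they are established. Reference gene drift can exaggerate any of these effects, so compare raw Ct values at equal RNA input and use two or three validated references. GAPDH is a poor choice because it responds to hypoxia.

The quickest way to separate these is to run VIM, COL1A1, EPCAM and a suitable keratin on your existing cDNA. If stromal transcripts rise and your markers hold steady relative to the epithelial genes, dilution is likely. Confirm by staining early and late spheroids for a differentiation marker, pan-keratin and vimentin. Weaker marker staining within keratin-positive cells indicates real loss. Incoming and carried-over fibroblasts stain alike, so to tell them apart, use stroma with a stable fluorescent label or a sex or species mismatch and test the spheroids for it.

For the next run, compare your current setup with weekly stromal replacement, more frequent feeding and spheroids alone, using one donor and matrix lot and sampling weekly. If none holds the phenotype, try pooled, filtered conditioned medium from young stroma, mixed 1:1 with fresh medium, or schedule your assays within the stable first two weeks.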